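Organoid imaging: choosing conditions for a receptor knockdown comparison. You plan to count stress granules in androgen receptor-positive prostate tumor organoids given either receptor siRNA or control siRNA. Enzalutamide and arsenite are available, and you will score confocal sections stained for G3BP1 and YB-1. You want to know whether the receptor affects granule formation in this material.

Avoid relying on high-dose arsenite or one late fixation. In LNCaP cells, the knockdown delay disappears above about 100 µM and fades by 75 minutes. It is not established in organoids, so test it there. Start with 10 µM enzalutamide for 24 hours, add 20 µM arsenite, and fix at 30, 60 and 75 minutes. Include vehicle and each agent alone. If arsenite alone induces granules, try less. If nothing does, titrate arsenite with and without enzalutamide. Once only the combination works, compare the curves, and accept a receptor-dependent delay only if an independent siRNA reproduces it.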